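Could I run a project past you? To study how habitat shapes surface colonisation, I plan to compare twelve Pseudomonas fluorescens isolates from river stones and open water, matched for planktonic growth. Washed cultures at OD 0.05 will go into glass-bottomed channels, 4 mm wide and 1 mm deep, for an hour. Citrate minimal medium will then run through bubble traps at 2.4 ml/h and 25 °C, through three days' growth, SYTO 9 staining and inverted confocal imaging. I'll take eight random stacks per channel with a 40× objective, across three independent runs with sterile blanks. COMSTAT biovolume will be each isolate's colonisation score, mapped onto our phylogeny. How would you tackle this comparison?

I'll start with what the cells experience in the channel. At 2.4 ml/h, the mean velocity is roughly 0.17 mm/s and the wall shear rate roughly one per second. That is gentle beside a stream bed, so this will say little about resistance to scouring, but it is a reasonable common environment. What, then, makes a cell in the image a coloniser? With inverted imaging the glass is the floor, so it collects anything that sinks during the first hour or the following three days. A stress of about a millipascal may well leave such material in place, even while the liquid above is renewed. No later step challenges it, because staining and imaging use the same gentle flow.

Biovolume would therefore include settled cells and loose aggregates along with attached biofilm. The error is unlikely to be equal across wild isolates, since matching growth does not match clumping or adhesion. Poor colonisers stand to gain most in proportion, which risks flattening the very contrast between stones and open water that you want. More stacks or a different threshold cannot tell whether a bright clump is stuck down, but faster flow can.

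I would keep the design and flush every channel identically before scoring. Pilot the rate and duration on spare channels of a good coloniser, choosing a setting that clears drifting cells and leaves established structures intact. Use growth medium at 25 °C, and note by transmitted light what each isolate loses. Then stain at 2.4 ml/h, take the eight stacks and map retained biovolume, describing whatever washed away as loosely associated cells.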